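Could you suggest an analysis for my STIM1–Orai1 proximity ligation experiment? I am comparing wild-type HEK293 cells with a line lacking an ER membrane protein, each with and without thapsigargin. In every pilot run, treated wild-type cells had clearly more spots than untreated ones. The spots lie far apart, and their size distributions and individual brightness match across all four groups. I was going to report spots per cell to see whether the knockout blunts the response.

Your plan is sound. The worry with this pair arises when clustering after store depletion makes spots swell instead of multiply, leaving a flat count despite a change in association. Your spots stay separate and keep their size in every group, and your wild-type controls show that number captures the response. I would proceed as follows.

1. Write down spots per cell as the primary outcome now.
2. Stain and amplify all four groups side by side, and image them with identical, unsaturated settings.
3. Draw cell boundaries from an independent channel, remove background, and take one threshold for the experiment from your single-antibody controls.
4. Count the spots above a minimum size in each cell, keeping cells that have none.
5. Work out the change with thapsigargin in each line, and test whether it differs between lines, using independent experiments as replicates.

Not every lab sees counts rise with these proteins, and the reason has not been tested. Just confirm that the wild-type controls in each new batch behave as your pilots did.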